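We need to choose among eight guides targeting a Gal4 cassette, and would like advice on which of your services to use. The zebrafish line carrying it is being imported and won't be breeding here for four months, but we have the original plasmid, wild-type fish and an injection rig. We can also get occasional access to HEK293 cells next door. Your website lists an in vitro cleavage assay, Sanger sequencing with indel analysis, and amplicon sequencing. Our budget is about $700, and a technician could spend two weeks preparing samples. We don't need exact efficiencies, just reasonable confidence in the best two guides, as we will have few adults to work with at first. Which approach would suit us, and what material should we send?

I'd use amplicon sequencing on nuclei from wild-type embryos injected with your plasmid and each guide. This tests the guides in zebrafish cells and can detect the low indel rates that plasmid targets often give. Sanger analysis is unreliable below about 5 to 10%, and most guides cut well in vitro, so that assay is better at finding duds than picking winners.

First sequence the Gal4 region and confirm that it matches the imported line. At the one-cell stage, inject about 10 pg of plasmid, then 1 nl of roughly 3 to 5 µM Cas9 and guide complex from a second needle, so that cutting cannot start in the tube. If the plasmid has Tol2 arms, include 25 pg of transposase mRNA, since integrated copies are a better model of your line. Include a plasmid plus Cas9 control without guide, and check delivery with a tyr guide in a few siblings.

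Collect a pool of 20 healthy embryos per guide at 24 hours, and repeat on a second day. With the no-guide controls, that makes 18 samples. Isolate nuclei, because cytoplasmic plasmid probably escapes editing and can mask good guides. Working ice-cold, homogenise dechorionated embryos in isotonic buffer, pellet at 10,000 × g, then spin twice through 1 M sucrose at 5,000 × g, for 8 minutes each. The gain is uncertain, so check one supernatant against its pellet.

Extract the nuclear DNA and amplify 200 to 280 bp around each target, keeping the cut at least 50 bp from the primers. Send us the purified PCR products, typically about 20 µl at 20 ng/µl, with the guide, primer and reference sequences. Each different amplicon needs its own no-guide control.

Ask for a quote with barcoded samples pooled, as 10,000 reads each is plenty and separate libraries could exceed $700. If money is short, especially if it must also cover guides, drop any that fail to cut in vitro and try Sanger with TIDE analysis on 600 bp products from the nuclei.

Choose two guides that rank well on both days, favouring frameshifts early in the DNA-binding domain. I'd use HEK293 cells only if the embryo signal stays near background. When the line breeds, confirm both guides in embryos from an outcross, which costs you no adults.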